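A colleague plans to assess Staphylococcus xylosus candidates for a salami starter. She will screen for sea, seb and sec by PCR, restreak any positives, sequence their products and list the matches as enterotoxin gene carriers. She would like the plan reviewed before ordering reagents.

Restreaking and amplicon sequencing overcount carriers. In coagulase-negative staphylococci, faint bands with the right sequence can come from template a thousand to millions of times below carrier levels, sometimes persisting through five single-colony passages.

She should run duplicate qPCRs on 100 ng of DNA for the target and single-copy tufA, then compare each target-to-tufA ratio with a verified carrier's. Given clean negative controls and normal tufA, ratios near or above the carrier's establish carriage. Those around a thousandfold lower or less, including undetectable targets, do not. Intermediate candidates need retesting from several colonies. I recommend approval with this step replacing amplicon sequencing.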